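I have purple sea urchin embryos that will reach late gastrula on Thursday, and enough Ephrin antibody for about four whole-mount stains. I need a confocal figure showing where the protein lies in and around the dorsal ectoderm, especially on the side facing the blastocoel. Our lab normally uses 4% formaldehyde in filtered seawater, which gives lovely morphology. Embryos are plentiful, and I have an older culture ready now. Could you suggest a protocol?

Change your fixative to formaldehyde in PEM buffer. Most Ephrin signal is on cytonemes, actin-containing projections 0.1–0.2 µm wide that run up to 15 µm inward from the ectoderm. Formaldehyde in seawater or ordinary buffer loses them, and so does methanol. You would get handsome embryos with the right tissue stained and wrongly conclude that the ligand stays on cell bodies. PEM preserves the projections, probably by binding calcium and steadying the cytoskeleton during crosslinking.

1. Make fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂ at pH 6.8.
2. Rehearse the fixation below on your older culture, comparing PEM with and without 0.2% Triton X-100 against your usual fixative. Stain with phalloidin and pick the version that keeps long basal threads and an intact blastocoel. Overall shape cannot tell you whether the threads survived.
3. On Thursday, concentrate the live embryos and remove all the seawater you can. Its roughly 10 mM calcium ties up EGTA.
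4. Add at least 20 volumes of fixative and let the embryos settle in it for 20 minutes at room temperature.
5. Wash gently in PBS, block, and stain for Ephrin and actin. Check beforehand that any additional antibody tolerates PEM.
6. Take optical sections with the ectoderm in profile, covering at least 15 µm of blastocoel. Use DIC to find the basal surface.
7. Confirm that Ephrin-positive threads contain actin. Ventral cytonemes lack Ephrin and serve as your negative control. Compare brightness only among samples fixed alike.

The buffer and timing have worked in sea urchin embryos, but the evidence is qualitative and limited to one ligand in one species. The amounts and temperature are general practice, which is why the rehearsal matters. Live imaging of membrane GFP or Lifeact-GFP can confirm that the threads predate fixation. Your figure will show where Ephrin lies, though it cannot establish that signaling requires cytonemes.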